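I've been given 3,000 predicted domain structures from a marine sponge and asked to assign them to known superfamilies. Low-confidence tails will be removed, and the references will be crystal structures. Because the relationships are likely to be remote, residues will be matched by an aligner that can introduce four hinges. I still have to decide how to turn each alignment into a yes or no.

There are two jobs here, finding a correspondence and judging it, and the tolerance that helps with the first could spoil the second. If I judge a match with all the adjustments still applied, I credit it for agreement that the procedure itself created. Impostors collect that credit as well.

Among protein domains, hinged fitting makes unrelated pairs look close because short backbone motifs recur everywhere. Predicted structures contain the same motifs, so I expect spurious assignments despite the four-hinge cap. What I don't know is how much prediction errors will cost real homologs under a stricter fit.

I'll take the N residue pairs from the hinged alignment and go back to both structures as they stood before alignment. One least-squares rigid superposition, with no outliers removed, will supply the Cα RMSD. My decision score will be RMSD − mN, with the slope and cutoff trained to retain 90% of homologs among predicted domains of known membership. To confirm that the advantage carries over to models, I'll compare hinged and rigid scoring on held-out superfamilies, where the rigid RMSD should exclude more decoys at that sensitivity.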